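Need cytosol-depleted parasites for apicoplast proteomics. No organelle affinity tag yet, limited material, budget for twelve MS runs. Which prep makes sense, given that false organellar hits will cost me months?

I'd use saponin release followed by titrated digitonin, comparing normal parasites with apicoplast-free ones. The pellet also contains mitochondria, ER and nuclei, so that comparison provides your specificity.

1. Generate the control with 1 to 2 µM doxycycline plus 200 µM IPP for at least two to three cycles. Confirm apicoplast genome loss by qPCR, withdraw doxycycline, and give both cultures IPP.
2. Release tightly synchronised trophozoites (about 30 to 34 hours) with 0.05% saponin.
3. Pilot 0.01 to 0.2% digitonin for 10 minutes on ice, spinning at 10,000 g for 10 minutes. Choose the lowest dose that releases aldolase but retains ACP or Cpn60 on blots, then keep cell density fixed.
4. Run four biological replicates of each pellet by label-free DIA, using SP3 to limit losses. Spend the remaining four runs on matched supernatants from normal parasites to flag residual cytosol.
5. Shortlist proteins that are both pellet-enriched and reduced after apicoplast loss, setting thresholds against known apicoplast, mitochondrial and ER proteins.

To skip digitonin in falciparum, give 1 µM KAE609 for 2 hours in normal-sodium medium, so saponin itself releases cytosol. Lower doses can clear aldolase yet leave other cytosolic proteins looking organellar. Check your saponin lot for drug-dependent aldolase release first. Proteome-wide depletion is uncertain, so pilot both cultures alongside 0 and 100 nM, blotting several cytosolic proteins and your apicoplast marker.

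Imported proteins can persist in vesicles after apicoplast loss, so expect missed hits and check by blot that your marker leaves the control pellet before booking MS. If it doesn't, profile four differential centrifugation fractions in triplicate instead, ranking by co-fractionation with apicoplast markers. Either way, check targeting predictions and published BioID data, then image your best few candidates before committing.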